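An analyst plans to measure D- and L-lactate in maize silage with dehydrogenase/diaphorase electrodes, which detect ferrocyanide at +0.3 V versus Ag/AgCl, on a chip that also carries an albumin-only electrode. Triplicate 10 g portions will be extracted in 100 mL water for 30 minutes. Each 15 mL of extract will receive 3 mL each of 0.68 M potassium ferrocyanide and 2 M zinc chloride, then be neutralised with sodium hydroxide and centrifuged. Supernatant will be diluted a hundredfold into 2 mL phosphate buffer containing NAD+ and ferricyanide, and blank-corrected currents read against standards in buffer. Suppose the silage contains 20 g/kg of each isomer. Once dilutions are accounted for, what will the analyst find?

The clarification adds the very species that your electrodes detect, so the amounts matter. Ten grams of silage supplies 200 mg of each isomer, giving about 22 mM in the extract and roughly 0.15 mM in the cell. You add 2.04 mmol of ferrocyanide, which would reach nearly 1 mM in the cell if it stayed dissolved. However, you also add 6 mmol of zinc, and precipitating the ferrocyanide takes only about 3 to 4 mmol. Zinc is comfortably in excess, so very little ferrocyanide should survive centrifugation, and the albumin electrode will subtract the trace that does. A large overshoot with sodium hydroxide could release it again, but neutralisation should not.

The remaining 2 to 3 mmol of zinc could inhibit the enzymes or capture the mediator. Neutralisation removes most of it as hydroxide or basic salts, however. Even if a tenth stayed dissolved, it would give only about 0.1 mM after dilution, and the phosphate buffer would precipitate most of that. Lactate binds zinc weakly and is soluble at these concentrations, so little should be lost with the pellet.

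You should therefore find close to 20 g/kg of each isomer. The roughly 0.15 mM in the cell is a reasonable working level for these electrodes, and lactate consumption during a reading is negligible. Include the sodium hydroxide volume and the silage's own water in the dilution calculation, since ignoring the latter would lower the result by roughly 6%.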